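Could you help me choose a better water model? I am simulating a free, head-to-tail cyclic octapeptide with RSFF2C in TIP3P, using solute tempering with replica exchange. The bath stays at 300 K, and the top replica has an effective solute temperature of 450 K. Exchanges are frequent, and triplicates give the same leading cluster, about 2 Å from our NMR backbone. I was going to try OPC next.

Keep TIP3P for now. RSFF2C derives from Amber14SB, and with either, a ring can get stuck where escape needs two neighboring ψ angles to turn at once. Your scaling may leave that barrier too high in all three runs, however readily replicas swap.

First, identify which φ, ψ and ω angles separate your cluster from the NMR backbone, and trace them along continuous replicas. Missing or one-way transitions mean the populations are unequilibrated.

Next, and most importantly, raise the top effective temperature until those angles cross repeatedly, checking that their torsion terms are scaled. If the cluster shrinks in the unscaled replica, trapping is implicated.

Then try ordinary simulated tempering and, in a separate run, Amber96 ψ parameters. Water becomes a reasonable suspect only if the cluster still dominates with crossings in both directions. Detailed evidence for this trap is thin, so treat it as unconfirmed until you have checked.

If you mainly need a structure, cluster equal samples from several force fields and samplers together. Their mistakes tend to scatter, whereas the native fold reappears.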